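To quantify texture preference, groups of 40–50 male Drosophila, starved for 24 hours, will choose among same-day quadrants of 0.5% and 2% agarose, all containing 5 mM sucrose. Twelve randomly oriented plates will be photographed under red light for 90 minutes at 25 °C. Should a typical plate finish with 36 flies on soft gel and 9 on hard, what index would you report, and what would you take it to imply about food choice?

Let's put the counts up first. We have 45 flies on gel, with 80% on soft and 20% on hard. Before attributing that to texture, we need to see whether anything else differs enough to produce a four-to-one split.

Could the hard gel taste less sweet? Our gels are about 99.5% and 98% water. Sucrose is roughly a nanometre across, against pores of roughly a hundred nanometres or more, and it barely binds agarose. Its concentration in the surface liquid should be almost identical, with diffusion only modestly slower in the denser gel. Soft gel may release liquid more readily under pressure, but that is part of its mechanical character. A sweetness difference large enough to drive this split is unlikely.

Does anything run out or change over 90 minutes? Even at a generous microlitre per fly, we lose about 50 μL from millilitres of gel. Each microlitre contains only 1.7 μg of sucrose, so starved flies should remain motivated. Sugar starts equal everywhere, leaving no gradient to dissipate, and same-day gels in a covered plate should dry very little.

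We should also ask whether standing somewhere means eating there. Hungry flies tend to linger where they accept food, so position is a reasonable proxy, although photographs cannot measure intake or separate a preferred footing from a preferred mouthful. Red light and random orientation make visual and room cues unlikely explanations.

We would report a soft-preference index of (36 − 9)/(36 + 9) = +0.60, where zero means indifference, and summarise the twelve plate indices. We would take it to mean that starved males prefer the softer of two equally sweetened substrates, supporting a role for texture in food choice. Claiming that they ate four times as much would require an intake measurement.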